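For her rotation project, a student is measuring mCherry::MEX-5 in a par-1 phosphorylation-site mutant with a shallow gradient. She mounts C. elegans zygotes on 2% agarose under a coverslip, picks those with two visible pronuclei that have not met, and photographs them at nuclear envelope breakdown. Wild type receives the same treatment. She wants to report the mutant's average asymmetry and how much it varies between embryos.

**1. Why might her numbers mislead despite the matched control?**

Both pronuclei appear before polarity is fully established, so her criterion admits embryos compressed while still polarizing. Wild type generally copes, but a weak mutant can respond variably. Some of her spread could come from the slide.

**2. How should she choose embryos?**

She should let them polarize in the mother, mount immediately after dissection, and stage them in transmitted light as soon as the coverslip lands. In both strains, she keeps only those already between maternal pronuclear migration and envelope breakdown, deciding before she sees fluorescence. Younger or uncertain embryos are replaced, never left to mature on the pad. At breakdown she calculates (anterior − background)/(posterior − background), taking background from untagged embryos.

**3. How can she tell whether this matters for her allele?**

The evidence is a practical observation in a single mutant, so she should compare means and spreads after early and late mounting, always measuring at breakdown. If even her youngest accepted mutants stand apart, she moves the cutoff later for both strains and collects new embryos.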